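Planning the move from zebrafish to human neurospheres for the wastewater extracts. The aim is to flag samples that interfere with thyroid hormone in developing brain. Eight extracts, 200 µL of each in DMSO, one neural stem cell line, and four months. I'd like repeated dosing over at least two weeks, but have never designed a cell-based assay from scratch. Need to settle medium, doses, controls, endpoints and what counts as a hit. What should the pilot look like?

Build the pilot around whether extracts shift T3-responsive gene expression or T3 depletion from the medium at non-toxic doses. Spend month one establishing both readouts, month two on controls and range finding, and the remainder on three independent runs.

Differentiate uniform spheres on laminin in 96-well plates, using DMEM/F12 with N-2 and no EGF or FGF2. Avoid standard B-27, which contains T3. Test 0.01 to 100 nM T3, and proceed once induction is reproducibly at least threefold. If it isn't, try longer differentiation, then a thyroid receptor reporter line.

Dose for 14 days at half-maximal T3, feeding three times weekly. Use extracts at 1:1,000, 1:3,000 and 1:10,000 in triplicate, with 0.1% DMSO throughout. Also test the top dose without T3 to catch agonists. At 200 µL per well, three runs with parallel viability plates consume roughly 55 µL per extract before pipetting losses. Aliquot into glass vials at the outset.

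Include vehicle, T3 alone, saturating T3, an extraction blank and T3 plus each of NH-3 (antagonist), silychristin (MCT8 transport inhibitor) and iopanoic acid (deiodinase inhibitor). Measure HR and KLF9 by qPCR, pooling about five spheres per well, and viability by ATP. Measure depletion against sphere-free wells 48 hours after feeding, using an ELISA sensitive enough for your T3 dose.

Call a hit when depletion falls, or both genes rise or fall, by at least 30% and beyond three control standard deviations, dose-dependently, in two of three runs, with viability above 80%. Rescue of suppression by excess T3 strengthens the case. Prolonged dosing with either inhibitor can raise both genes, so direction won't identify the mechanism. This may differ at your doses, so check your controls. Follow up reduced depletion by LC-MS/MS, where a raised ratio of 3,3′-T2 to 3′-T1 suggests deiodinase inhibition and an unchanged ratio suggests transport inhibition.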